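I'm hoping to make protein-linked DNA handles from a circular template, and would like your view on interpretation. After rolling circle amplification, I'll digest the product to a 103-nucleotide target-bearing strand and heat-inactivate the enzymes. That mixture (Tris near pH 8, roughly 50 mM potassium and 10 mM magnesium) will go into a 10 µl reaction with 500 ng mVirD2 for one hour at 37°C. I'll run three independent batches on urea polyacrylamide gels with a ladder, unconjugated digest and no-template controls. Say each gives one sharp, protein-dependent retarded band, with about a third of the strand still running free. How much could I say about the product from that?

VirD2 uses magnesium to nick its single-stranded target and stays joined to the downstream 5′ end. Urea disrupts ordinary binding, so a sharp, protein-dependent shift in three batches is good evidence for one predominant covalent conjugate, carrying the portion of your 103-mer downstream of the nick.

Could the carried-over buffer be inhibiting it? Tris near pH 8 with that much potassium and magnesium suits this enzyme, and most of the strand reacted, so that doesn't change my reading. Some free strand is normal for a reversible reaction.

You can report reproducible protein–DNA coupling at roughly two-thirds yield, judged against the unconjugated digest, and move on to purifying your handles.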